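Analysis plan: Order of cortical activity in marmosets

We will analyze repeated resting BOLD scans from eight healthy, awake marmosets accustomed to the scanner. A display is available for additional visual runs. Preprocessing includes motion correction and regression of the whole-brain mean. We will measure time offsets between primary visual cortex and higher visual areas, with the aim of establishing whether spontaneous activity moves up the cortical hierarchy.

Hemodynamic response timing varies across cortex, so simultaneous activity can yield staggered BOLD signals. We will provisionally attribute offsets mainly to this, ahead of neural or blood travel. Mean regression is insufficient because individual networks carry similar delays. We will map each voxel's best-correlating shift against the gray matter mean before regression, then subtract the resulting regional differences from our offsets as an approximate correction. Human findings are mixed and may not transfer, so we will check whether synchronous wide-field checkerboard stimulation reproduces that map in each animal's visual cortex.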